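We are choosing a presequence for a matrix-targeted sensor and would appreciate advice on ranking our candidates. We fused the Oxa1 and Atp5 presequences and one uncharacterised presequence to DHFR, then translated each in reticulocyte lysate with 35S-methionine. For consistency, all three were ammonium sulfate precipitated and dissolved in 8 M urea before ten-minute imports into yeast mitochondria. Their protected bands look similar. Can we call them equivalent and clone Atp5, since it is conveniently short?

Please repeat the imports before you clone. Your preparation does not affect all presequences equally. It helps weak Atp5 but lowers import with strong Oxa1, probably by removing cytosolic targeting factors such as TOMM34. Those opposite shifts can erase a real difference, and your sensor will be made in a cytosol containing chaperones. Base the ranking on precursors that stay in their lysate.

1. Translate each fusion afresh and split it. Keep half untreated and undiluted, and denature the rest as before. Your unfamiliar candidate needs both conditions, because length alone does not reveal strength.
2. Use one batch of mitochondria with intact Tom70. Incubate 50 µg portions for ten minutes at 30°C in import buffer containing 2 mM ATP and 2 mM NADH. Prepare matching controls without membrane potential, as folded DHFR may withstand protease.
3. Start each reaction by adding lysate to 1% by volume, or the equivalent amount of denatured material, and mixing at once. Do not predilute, since Oxa1-DHFR can aggregate while it waits.
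4. Sample at five and ten minutes, stopping with a tenfold dilution into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
5. Digest with proteinase K at 100 µg/ml for 30 minutes on ice, add PMSF and collect the mitochondria. Run them beside a known fraction of each input.
6. Subtract the control signal and calculate efficiency as (protected mature signal / total input precursor signal) × (precursor methionines / mature methionines).
7. Repeat independently, and rank the candidates by their untreated efficiencies. The denatured samples will show whether handling produced your original tie.

Expect Oxa1 to pull ahead of Atp5. These effects have been established for only a few DHFR fusions, so confirm your choice with the sensor itself, first in this assay and then in cells.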